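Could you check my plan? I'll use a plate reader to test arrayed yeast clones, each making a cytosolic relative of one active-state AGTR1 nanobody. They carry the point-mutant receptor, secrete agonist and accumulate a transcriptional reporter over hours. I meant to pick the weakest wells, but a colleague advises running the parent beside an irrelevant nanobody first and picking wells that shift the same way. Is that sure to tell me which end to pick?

Yes, a clear shift gives you the parent's direction and the end to pick for similar binders, though it can't vouch for every clone. Without that comparison you risk discarding your hits. Known cytosolic active-state nanobodies raise this mutant's agonist response about two- to tenfold or more, with basal signal unchanged.

Run parent and control separately in your plate format with no, intermediate and maximal agonist, and correct for density. Pick strong wells if the parent raises output and weak wells if it lowers output. If neither happens, verify expression and agonist response, then retest both extremes separately.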